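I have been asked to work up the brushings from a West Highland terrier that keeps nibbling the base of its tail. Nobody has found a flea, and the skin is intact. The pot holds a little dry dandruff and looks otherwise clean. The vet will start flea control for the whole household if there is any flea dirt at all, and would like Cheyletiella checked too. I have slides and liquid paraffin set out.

I need to halve this while it is dry. A stray speck hides easily in oil, and microscopy alone could miss around half of detectable positives in dogs like this. Wet paper spreads its blood into a visible ring.

I'll scatter half on white blotting paper, add three drops of water, allow ten minutes' drying, tap off the debris and look for reddish halos. The rest goes into paraffin for mites and dark red particles. Either positive counts as flea dirt, provided no bloody crust got in. "Not detected" requires two negatives.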